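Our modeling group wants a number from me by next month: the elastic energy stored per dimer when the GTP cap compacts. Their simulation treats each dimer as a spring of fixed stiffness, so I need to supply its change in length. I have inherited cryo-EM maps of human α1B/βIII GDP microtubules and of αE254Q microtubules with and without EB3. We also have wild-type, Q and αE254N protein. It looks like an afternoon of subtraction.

The energy is E = ½k(Δx)², so halving the length change quarters my answer. That makes the Q maps a poor starting point. Pure Q grows and nucleates too fast and curves, and its expansion is only about 0.8 Å, against 1.7 Å for the best mimic. The EB3 map cannot reassure me, because decoration pulls both lattices to the same rise.

I need a new specimen in which Q is the minor component.

1. I will start from 2 µM Q plus 8 µM N in 1 mM GTP, then scan 5–30% Q alongside both pure mutants and wild type.
2. A saturating exponential fitted to plus-end speeds will give me the fraction that matches wild type.
3. I will verify nucleation, persistence length and protofilament number, and confirm incorporation by mass spectrometry.
4. I will reconstruct undecorated, 13-protofilament microtubules without symmetry and subtract the GDP rise.

Meanwhile, the modelers can use 83.2 − 81.5 = 1.7 Å provisionally. The native cap has no high-resolution structure, so I will ask them to test how sensitive their conclusions are to this value.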